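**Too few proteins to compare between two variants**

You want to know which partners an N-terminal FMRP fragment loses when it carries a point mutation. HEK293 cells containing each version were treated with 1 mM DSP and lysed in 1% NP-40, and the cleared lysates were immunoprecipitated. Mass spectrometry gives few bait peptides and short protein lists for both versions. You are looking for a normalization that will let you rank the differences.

Hold off on ranking, and blot the pellet from the clearing spin. At 1 mM DSP, expect most of this bait to be there, probably tied into RNA-protein networks. Normalization cannot restore complexes that never reached the beads.

The remedy is about 100-fold less crosslinker, starting near 10 µM for 30 minutes at room temperature. Halving the dose a few times is unlikely to be enough.

Treat equal numbers of cells in equal volumes with 0, 0.5, 1, 5, 10, 25, 50 and 100 µM DSP. Quench for 15 minutes with 20 mM Tris, pH 7.5, then lyse and spin. On reducing blots of equal cell equivalents, divide pellet signal by soluble signal for the bait and endogenous FMRP. Take the highest dose that leaves both ratios near their untreated values for both variants.

This range rests on narrow evidence, and its benefit over omitting DSP is unproven, so compare partner recovery with an uncrosslinked pulldown. Once bait enrichment is confirmed, collect at least three replicates per variant, score them against identically crosslinked cells lacking bait, and then rank the differences.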